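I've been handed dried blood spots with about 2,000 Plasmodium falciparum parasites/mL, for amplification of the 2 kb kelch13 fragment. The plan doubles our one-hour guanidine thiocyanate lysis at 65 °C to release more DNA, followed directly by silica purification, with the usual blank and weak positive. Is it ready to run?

Lengthening a step to get more makes me pause, because returns can reverse. Berberine's Raman signal on silver particles, for instance, weakens once its concentration exceeds an optimum. But that reversal requires actually passing the peak.

In this extraction, an overnight incubation does pass it. Scarce parasite DNA can become undetectable, for unknown reasons, while human DNA recovery improves and conceals the failure.

My incubation, though, comes to just two hours. That is within the recommended one to two, and the long kelch13 fragment itself benefits from the second hour, although short 18S targets don't. I'll shake for two hours, bind, wash and elute straight away, and amplify as written.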